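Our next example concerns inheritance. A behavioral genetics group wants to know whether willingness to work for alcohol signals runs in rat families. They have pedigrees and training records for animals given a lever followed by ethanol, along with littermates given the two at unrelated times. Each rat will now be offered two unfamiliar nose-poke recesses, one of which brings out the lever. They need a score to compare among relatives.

Most people would test each rat once, reasoning that the cue loses value whenever it appears without alcohol. Yet that could label whole families unresponsive too soon. An ethanol cue's reinforcing effect may be visible only on some later days, and only in sign-trackers, those rats that engage the lever during training. Your most important decision is to allow about four daily tests.

Begin by classifying sign-trackers as training ends. The following day, take out the fluid port and mount the recesses. You may let all the animals explore briefly, withholding both cue and ethanol so that nothing about the cue is extinguished. Nobody has established the best duration, so pilot for poking that wanes but persists, and use the counts to balance side assignments.

Then come the four tests, with no alcohol available. The first three active responses each bring the lever out for 2.5 seconds, and a variable-ratio 2 schedule follows. The other recess does nothing. Allow 30 minutes from the first active response, and stop after an hour if it never comes.

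Each rat's score is active minus inactive pokes. Subtract the unpaired mean from the paired mean to estimate conditioned reinforcement. Before comparing families, analyze group, recess and session together, using corrected comparisons chosen beforehand, including sign-trackers against other paired rats. Look at both recesses throughout, since preference may rise and recede, but remember that differing significance between days does not demonstrate change. Record lever interactions too, although attraction alone does not establish reinforcement. Keep correlations with earlier sign-tracking within groups, where pooling cannot inflate them.

Could habituation save you three days? You cannot depend on it, because the first test may still show nothing. Even the suggestion that exploration conceals an early preference is unconfirmed.

Finally, experience varies. One laboratory's ethanol work underlies this delay, while others commonly obtain food-cue effects in a single sitting and describe no habituation. Trace the time course in your own colony before ranking any families.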